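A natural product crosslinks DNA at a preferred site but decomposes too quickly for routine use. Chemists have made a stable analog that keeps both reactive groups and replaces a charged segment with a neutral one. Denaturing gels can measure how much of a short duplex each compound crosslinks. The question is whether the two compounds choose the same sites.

Before saturation, a site's yield depends roughly on occupancy multiplied by reaction rate. Keeping the reactive groups does not preserve occupancy.

Suppose the charged segment contributes favorable binding energy A at the native site and a clash penalty P at another. Let S be the remaining scaffold's preference for the native site. The parent's advantage there is S + A + P, while the analog's is just S. Nothing requires S to be positive or zero, so the ranking can reverse, leaving the native site barely crosslinked. Testing only that site cannot distinguish reversal from inactivity.

Therefore, run both compounds on matched single-site duplexes with single and double substitutions at central, reacting and flanking positions. Choose subsaturating exposures on each compound's best substrate. Calculate crosslinked/(crosslinked + uncrosslinked) intensity and rank sites within each compound. Map the reacting bases and check the added mass. Accept the analog only if rankings and reaction sites agree, including at sites the parent rejects.

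Evidence for reversal is thin and this explanation is unproven, so test under matched conditions.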